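Overnight, cultured pieces of mouse intestine drop their villi, the tiny projections of the lining, into the medium. I read that these can hold the entire detectable gene response to a stimulus. Anyone harvesting just the remaining tissue gets plenty of RNA and sees nothing happen.

My other reading concerns mapping binding sites on a membrane complex. After labelling, partial digestion and centrifugation, a strongly labelled fragment can lag far behind the rest, perhaps freed by detergent. Collecting only the main peak misses it. Both harvests look healthy while lacking a particular part of what is sought.

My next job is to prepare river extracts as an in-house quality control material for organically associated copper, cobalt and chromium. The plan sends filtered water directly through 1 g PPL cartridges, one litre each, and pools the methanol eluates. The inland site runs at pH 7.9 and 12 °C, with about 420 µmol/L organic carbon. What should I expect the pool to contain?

My eluate is the equivalent of the gut wall or the peak, and my effluent holds the missing villi or fragment. Most ligands are charged at this pH, so they will stay in the water along with their metals. I expect a weak pool, possibly too weak to check all three elements.

Unlike villi, dissolved ligands cannot be fetched back with a quick spin, so I must make them stick. For rivers, it is established that pH 2 roughly quadruples carbon capture, more than repaying the complexes that acid breaks. That means about double the copper, quadruple the cobalt and tens of times the chromium. With mid-estuarine water, I could not count on extra copper or nickel.

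I will adjust the filtrate to pH 2 with trace-metal-grade HCl, rinse the loaded cartridges with two volumes of 0.01 M HCl, and label the pool with its extraction pH.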